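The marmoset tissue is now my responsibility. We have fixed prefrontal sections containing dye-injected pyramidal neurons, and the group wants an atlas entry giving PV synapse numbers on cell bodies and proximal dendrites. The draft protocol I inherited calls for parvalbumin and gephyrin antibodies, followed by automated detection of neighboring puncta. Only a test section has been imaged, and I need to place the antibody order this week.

Before ordering, I should ask whether the marker works equally well in both places. In mouse cortex, gephyrin goes undetected at up to about a third of somatic PV synapses, compared with roughly a tenth on dendrites. Anything similar here would make our atlas shortchange the soma. That evidence is narrow, and I cannot borrow a mouse correction for a primate.

I'll add VGAT and GABA-A α1, with γ2 in reserve in case subunit composition differs. My definition will be a VGAT-containing PV bouton touching the injected cell, with a surface receptor punctum no more than 0.15 µm away, edge to edge in 3D. Gephyrin gets no veto. I'll set cutoffs from background and test a range.

The essential expense is an independent reference, preferably electron microscopy, to reveal what this definition misses on somata and, separately, on dendrites. For each, I'll remove the coincidences estimated by sliding the receptor image, then divide by the fraction detected. The entry should show every cell's total and receptor-confirmed contacts beside those corrected numbers.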